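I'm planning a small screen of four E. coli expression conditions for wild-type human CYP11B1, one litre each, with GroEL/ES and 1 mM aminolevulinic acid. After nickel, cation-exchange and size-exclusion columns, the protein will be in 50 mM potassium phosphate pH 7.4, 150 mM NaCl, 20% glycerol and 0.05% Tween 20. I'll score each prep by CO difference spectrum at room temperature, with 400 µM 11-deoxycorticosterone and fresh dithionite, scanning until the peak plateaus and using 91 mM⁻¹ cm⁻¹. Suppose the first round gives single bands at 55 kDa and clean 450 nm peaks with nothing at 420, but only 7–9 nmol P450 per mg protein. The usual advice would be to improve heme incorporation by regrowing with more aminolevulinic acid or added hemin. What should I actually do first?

At 55 kDa, one heme per chain gives about 18 nmol/mg, so you would be at 40 to 50%. That could mean apoprotein, but your assay counts only heme that survives, gets reduced and binds CO, divided by a protein value that could itself be wrong.

GroEL runs near 57 kDa and could hide in your band, but it is acidic and normally a huge oligomer, so your last two columns should remove it. Glycerol and Tween can bias protein assays, although a twofold error is unlikely with matched blanks. The extinction coefficient is standard, and the absence of P420 argues against ordinary denaturation.

That leaves the cuvette. Deoxycorticosterone stabilises the enzyme, but it also sits just above the iron where CO must bind, and at 400 µM it could hinder formation of the complex. Dithionite reduces some P450s poorly, and it also reacts with dissolved oxygen to make peroxide, adding to any in aged Tween. Peroxide can bleach heme without producing P420. Your plateau could therefore reflect partial conversion, or formation balanced by destruction, and still look perfectly clean. I can't tell whether that is happening, but more heme in the culture would fix neither, and 1 mM aminolevulinic acid is already generous.

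Total heme separates these explanations in an afternoon. Something near 16 to 18 nmol/mg would mean the protein is loaded and the CO assay is undercounting. Another 7 to 9 would make apoprotein the likely explanation and justify working on incorporation.

I'm unsure which you will find, but confident about the order. Before regrowing anything, run a pyridine hemochrome assay on the existing preps, using aliquots that have not been through the CO assay, with your protein standards made up in the same final buffer.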